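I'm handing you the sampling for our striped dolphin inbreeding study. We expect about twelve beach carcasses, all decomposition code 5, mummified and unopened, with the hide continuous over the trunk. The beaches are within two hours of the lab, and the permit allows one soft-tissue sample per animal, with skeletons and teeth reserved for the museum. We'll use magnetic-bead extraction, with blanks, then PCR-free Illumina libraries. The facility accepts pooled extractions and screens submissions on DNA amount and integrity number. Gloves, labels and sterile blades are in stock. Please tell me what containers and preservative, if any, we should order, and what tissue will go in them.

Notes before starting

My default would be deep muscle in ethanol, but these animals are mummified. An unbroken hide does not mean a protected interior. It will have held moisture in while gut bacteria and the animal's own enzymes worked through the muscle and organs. On the other hand, the skin has taken sun and weather throughout, while the muscle lay sheltered as it dried. Both have reasons to be damaged, so which shortcoming can I recover from? The facility accepts pooled extractions, which should offset a low yield, but nothing will rejoin short fragments. I should choose for integrity.

General principles do not say which tissue wins on that measure. It is only by experiment that muscle from mummified dolphins has been found to tend towards more intact DNA than skin, despite yielding less, and to do better frozen than in ethanol. A concentrated skin extract could therefore still fail the screen. The evidence is small and laboratories disagree, so I treat this as a risk to check on our own carcasses.

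With the lab two hours away, freezing is practical. Please order sterile freezer bags for twelve animals plus spares, and no preservative. I'll cut one generous piece of deep dorsal muscle from each, bring it back in a cool box and store it at −20 °C for several pooled extractions. I'll check the earliest extracts by electrophoresis against the facility's threshold. Because long fragments could be microbial, I'll also request shallow sequencing before we buy full coverage.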